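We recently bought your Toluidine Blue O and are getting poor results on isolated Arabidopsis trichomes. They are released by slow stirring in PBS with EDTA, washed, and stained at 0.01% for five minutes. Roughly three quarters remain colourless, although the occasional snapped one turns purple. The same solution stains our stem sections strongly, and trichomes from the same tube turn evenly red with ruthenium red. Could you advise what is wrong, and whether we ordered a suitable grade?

Most likely five minutes is too short. Gently stirred trichomes should get about an hour in toluidine blue, probably because their intact cuticle and walls let it in slowly, which would explain why snapped ones turn purple. Your grade is suitable, as the strong stem staining shows, and the ruthenium red result indicates that pectin remains after isolation.

We suggest trying these in order on small portions of one preparation, alongside a five minute control:

1. Stain at your current 0.01% for an hour in the dark, which should be all you need. If comparing samples, check at 30, 60 and 120 minutes and use a time at which staining has levelled off in all of them.
2. If they stay pale, wash in water to remove residual PBS and EDTA, since salts compete with dye binding, then stain at 0.05% for an hour. Adding about 0.01% Tween 20 helps wetting and reduces clumping.
3. To make the cuticle more permeable, soak in 70 to 95% ethanol for 30 to 60 minutes, return to water and stain as above.
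4. If staining is still patchy, extract the waxes briefly with chloroform and methanol in glass in a fume hood, then rehydrate through ethanol. Alternatively, nick the trichomes by brief vortexing with glass beads if their shape is unimportant.

For a quick confirmation, crush a few under a coverslip in your current stain. Colour spreading from the breaks points to slow dye entry. Always rinse and mount in water, because alcohol removes the dye.

If you only need to show pectin, ruthenium red already does that. If you are testing for cuticle defects, keep your original method, as colourless intact trichomes are the expected wild-type result at five minutes.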